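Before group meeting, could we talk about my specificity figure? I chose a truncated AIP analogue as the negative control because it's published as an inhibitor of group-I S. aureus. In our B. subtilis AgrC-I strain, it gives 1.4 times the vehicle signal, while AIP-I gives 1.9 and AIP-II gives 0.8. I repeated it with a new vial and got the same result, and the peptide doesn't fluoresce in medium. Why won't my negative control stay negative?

Your analogue is probably a partial agonist in this strain. Some AIPs and close analogues that inhibit group-I S. aureus, including AIP-III, can activate AgrC-I in B. subtilis. The cause is uncertain, but your repeat and blank argue against a bad vial or fluorescence. Your window is narrow, probably from basal AgrA activity, so 1.4 is about 44% of AIP-I's increase over vehicle.

- Titrate it against AIP-I near its EC80. A partial agonist should pull the signal down towards 1.4, provided that is its plateau.
- Test a strain lacking AgrC. A persistent rise would indicate a receptor-independent effect, so check OD too.
- Test it in a group-I S. aureus reporter, where it should still inhibit.

For group meeting, keep the data and label it "apparent partial agonist in B. subtilis". Use vehicle as your negative control and AIP-II as the non-cognate comparison, noting that its 0.8 may reflect suppressed basal activity. Next time, add a linear AIP-I as the inactive peptide control.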